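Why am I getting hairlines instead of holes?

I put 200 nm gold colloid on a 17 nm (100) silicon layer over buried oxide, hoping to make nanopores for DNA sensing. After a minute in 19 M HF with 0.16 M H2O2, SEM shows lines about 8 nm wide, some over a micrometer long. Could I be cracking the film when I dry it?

Those are probably slits cut by gold moving sideways. An HF-rich bath suffices for bulk silicon, but here the oxide likely blocks downward etching while plentiful peroxide drives it laterally. Keep the HF concentrated and reduce the peroxide to about 20 mM, using fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. Apply 10–20 µL for 60 seconds with full HF precautions, as small exposures can kill. This concentration has only qualitative support, so check wide SEM fields and halve the peroxide again if slits remain.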